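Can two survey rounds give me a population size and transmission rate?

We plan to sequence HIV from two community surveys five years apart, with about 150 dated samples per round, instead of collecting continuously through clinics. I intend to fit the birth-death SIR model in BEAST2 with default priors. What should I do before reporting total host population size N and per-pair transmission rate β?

Best answer: Copying those estimates from the log could give you far too many hosts transmitting far too slowly. On idealized simulated epidemics, BEAST2 v2.1.3 with default priors makes N about five times too large and β typically ten times too small, despite converged chains.

That behavior isn't established for two-round sampling, and results differ between labs. Simulate several dated alignments with your survey schedule and known N and β, then see whether your version and priors recover them.

Your default for those two parameters should be approximate Bayesian computation with a tree-shape kernel, which recovers them much better in simulations. Build a rooted, time-scaled maximum-likelihood tree. At each chain step, simulate ten trees and randomly prune them to your tip count. Ladderize all trees, divide each one's branch lengths by their mean, and average the normalized subset-tree kernel scores against yours, so that better matches are favored.

Publish N and β from that chain with intervals, and take removal and sampling rates from BEAST2.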